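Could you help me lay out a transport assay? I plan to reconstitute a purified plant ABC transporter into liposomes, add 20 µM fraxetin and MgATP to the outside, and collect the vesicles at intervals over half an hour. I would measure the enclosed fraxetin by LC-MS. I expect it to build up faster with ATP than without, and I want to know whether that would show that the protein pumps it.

Yes, with the usual controls, enclosed fraxetin is the right readout.

The parent alone becomes unreliable in living cells that convert it to glycosides. In tobacco BY-2 cells, overexpressing the exporter NtPDR3 can increase free fraxetin even as the total held goes down. Your preparation consists of purified transporter and lipid, with no enzymes to make or hydrolyse conjugates. Changes in enclosed parent therefore reflect passage across the membrane, and you need no conjugate survey.

1. Prepare transporter-containing and protein-free liposomes from one lipid batch, and use equal amounts of lipid in each reaction. The empty vesicles show how much fraxetin enters passively or sticks to membranes.
2. Run both preparations with and without ATP, keeping buffer, magnesium and temperature matched. Include an inactive version of the transporter if you have one.
3. Sample at time zero and at several later points, placing most of them early so that you capture the initial rate.
4. Separate the vesicles rapidly from the outside solution and wash briefly in cold buffer. Keep the timing identical, as fraxetin may leak out during handling.
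5. Extract the vesicles and quantify fraxetin against its standard. Measure it in the outside solution and washes as well, and check that recovery is similar across conditions.
6. Subtract the rate without ATP from the rate with ATP, and confirm that the protein-free vesicles show no comparable difference.

Keep orientation in mind when you describe the result. External ATP reaches transporters whose nucleotide-binding domains face outward, so the outside solution corresponds to the cytosol. Pumping into the lumen corresponds to moving substrate out of the cytosol in a cell.

Go ahead with the parent-only assay, and interpret accumulation that requires both ATP and the protein as fraxetin transport.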